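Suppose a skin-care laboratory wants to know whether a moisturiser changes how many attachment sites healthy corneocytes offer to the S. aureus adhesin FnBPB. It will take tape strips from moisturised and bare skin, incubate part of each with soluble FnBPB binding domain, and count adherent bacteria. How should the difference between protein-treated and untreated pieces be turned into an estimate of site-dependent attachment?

Begin with an untreated piece. Its count is U = S + B, where S is attachment through FnBPB's ligands and B is background.

Pretreatment removes a fraction f of S. Let E stand for any other change that the protein causes. The treated count is T = (1 − f)S + B + E, so U − T = fS − E.

The obvious subtraction gives S only if f is near one and E is near zero. A difference of zero cannot establish that S is zero.

This matters in practice. On healthy corneocytes, 6 µM FnBPB N2N3 leaves T indistinguishable from U for at least one ClfB-deficient strain with multicopy FnBPB expression, even though FnBPB mediates its adherence. Clumps have also been described. The counts cannot reveal whether f is small or E offsets it.

We therefore need another protein that can cover the same ligands. ClfB binds loricrin, as FnBPB does, and its N2N3 domain does lower that strain's adherence. The bacteria must lack ClfB, or the drop could reflect blocking of ClfB itself. They should lack other redundant adhesins too.

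Next, check for general effects of added protein with nonbinding ClfA N2N3, and estimate B with an adhesin-negative strain.

To keep S comparable, quarter each strip. Leave one piece untreated and give the others 100 µL of 6 µM FnBPB, ClfB or ClfA N2N3 for 40 minutes at room temperature. Wash with 1 mL of PBS and dry for five minutes. Add 100 µL of exponential-phase bacteria at OD600 1.0 in PBS for one hour at 37 °C. Rinse, count blind and note clumps.

Moisturiser might alter how the blockers behave, so judge each skin condition separately. Where ClfB inhibits and ClfA does not, take U − T from the ClfB piece and report it as ClfB-blockable attachment.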